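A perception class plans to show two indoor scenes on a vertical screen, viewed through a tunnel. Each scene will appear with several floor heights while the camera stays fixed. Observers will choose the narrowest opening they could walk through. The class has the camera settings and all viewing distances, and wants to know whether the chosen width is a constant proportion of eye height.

**1. Why is camera height minus floor rise not enough?**

It assumes that eye level is seen at the vanishing point. On such displays, perceived eye level can lie well to either side of that height, depending on the scene, and it moves upward when the floor does. No single correction covers this.

**2. What should the class measure?**

They need subjective eye height for every observer, scene and floor. After the width task, with viewing unchanged and a 90 cm opening, observers set a horizontal line to eye level. Average six to ten settings, alternating top and bottom starts, with scenes shuffled and a blank screen included to reveal bias. Multiply the mean's on-screen height above that condition's doorway base by simulated doorway distance, then divide by screen distance.

**3. How should they answer their question?**

They should report width divided by each eye height, subjective and geometric, comparing conditions within observers with confidence intervals. Only a clearly steadier subjective ratio supports subjective scaling. If neither holds steady, they should look next at other size cues.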